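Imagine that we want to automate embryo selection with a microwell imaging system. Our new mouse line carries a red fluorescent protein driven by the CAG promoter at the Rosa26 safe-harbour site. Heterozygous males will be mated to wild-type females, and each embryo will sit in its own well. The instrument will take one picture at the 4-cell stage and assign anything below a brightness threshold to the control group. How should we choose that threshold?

The usual approach is to set the threshold just above wild-type background, but that tells us nothing about how many carriers fall below it. A promoter described as ubiquitous need not give a bright signal at every stage. In mouse embryos, paternal PGK-mKO2 at Pou5f1 is weak until the 8-cell stage, and paternal PGK-EGFP at Sox2 until the blastocyst stage.

Whether CAG at Rosa26 shares this slow start is an open question. If it does, our instrument will neatly file carriers as controls.

So we begin with one pilot from the planned cross, in which about half the embryos should be carriers. We image each well at the 4-cell stage and then daily through the late blastocyst stage, holding the settings fixed. We save the bright or dark calls, and only then genotype each embryo by PCR.

If calls and genotypes agree at four cells, we keep that schedule. If they never agree, we replace the marker. If they agree only later, we program the instrument to sort at that later stage.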